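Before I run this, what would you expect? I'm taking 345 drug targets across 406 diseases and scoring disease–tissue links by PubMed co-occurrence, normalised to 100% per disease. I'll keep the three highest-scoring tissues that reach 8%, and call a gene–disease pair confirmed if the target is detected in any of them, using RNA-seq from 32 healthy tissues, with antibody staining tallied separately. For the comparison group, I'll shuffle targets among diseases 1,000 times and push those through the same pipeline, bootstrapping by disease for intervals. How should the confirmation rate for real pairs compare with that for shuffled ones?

Suppose we got the wrong answer while the shuffles and intervals looked fine. Where could it have entered? One candidate is tissue assignment, since PubMed co-occurrence can pick up sites of complications or biopsies, and both arms inherit that mistake. But wrong tissues mostly shrink the gap. To erase it, we would need largely uninformative assignments, which is unlikely when so many diseases have an obvious leading organ.

Next we look at saturation. Broadly expressed targets pass almost anywhere, especially with up to three chances. Shuffling preserves both the target pool and each disease's tissue count, so this raises the baseline without favouring real pairs. It would hide the difference only if nearly all targets were ubiquitous, whereas drug targets include many tissue-restricted receptors, channels and enzymes.

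Finally, targets were often pursued because they were expressed in the relevant organ. Shuffling cannot see that history, but it limits claims about predicting drug success rather than this comparison.

So we expect real pairs to be confirmed more often than shuffled ones, over a high baseline, roughly half or more by RNA-seq. Tissue-restricted targets should supply most of the gap, and antibody staining should point the same way, probably less cleanly.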